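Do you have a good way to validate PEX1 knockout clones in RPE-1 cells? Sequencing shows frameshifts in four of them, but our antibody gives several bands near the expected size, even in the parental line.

I'd validate them by loss of peroxisomal matrix import, which avoids the PEX1 antibody altogether. Fix the four clones and parental cells in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1 to 0.2% Triton X-100, and co-stain for catalase and PMP70 or PEX14. Parental cells should show overlapping puncta, while knockouts should have diffuse catalase and fewer, often larger, membrane ghosts. Those remaining puncta are expected. Score about 100 cells per clone, and reclone any with a mixed pattern. If catalase staining is weak, transfect a GFP-PTS1 reporter.

Back this up with a blot for peroxisomal thiolase (ACAA1), which is processed only after import. Knockouts should retain the roughly 44 kDa precursor and lose the slightly smaller mature form. Low plasmalogens or raised C26:0 lysoPC are good alternatives if you have easy access to mass spectrometry.

Check that your sequencing accounts for both alleles, since an apparently homozygous frameshift can conceal a large deletion. Then take two or three clones forward and confirm that wild-type PEX1 cDNA restores catalase puncta, allowing several days to a week. Genotype, import defect and rescue together make a convincing case.

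Your antibody may still be usable if you run parental, knockout and rescued lysates on a 6% gel and look for a band near 143 kDa that disappears and returns.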